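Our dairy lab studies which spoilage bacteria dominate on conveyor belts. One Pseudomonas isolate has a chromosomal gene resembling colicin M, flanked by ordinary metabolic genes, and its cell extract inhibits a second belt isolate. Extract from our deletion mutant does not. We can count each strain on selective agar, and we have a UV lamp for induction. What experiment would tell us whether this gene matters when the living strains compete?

Build the assay around a cycle of growth, drying and regrowth. Making an extract breaks cells open, whereas UV may leave the protein inside a producer that lacks a lysis gene. Drying frees the similar bacteriocin syringacin M, probably from dying cells. Whether yours behaves alike needs testing.

1. Combine the target equally with either producer or mutant, using washed cells at OD600 0.01.
2. Place 5 µL on paper discs on King's B topped with 0.5% agar containing 1 mM CaCl₂. Grow for 16 hours at 28°C.
3. Hold the discs off the agar for four hours at room temperature and about 33% humidity, reserving undried discs of each pairing.
4. Lay them unwashed on new plates at 28°C, and count at hour 48.

Suppression equals log10(target CFU with mutant / target CFU with producer). The mutant is essential because drying kills bacteria by itself.

Count spare discs before and after drying, aiming for roughly a hundredfold loss of producers. If suppression is absent, check release by immunoblotting cell-free disc washes for a tagged version of the protein.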